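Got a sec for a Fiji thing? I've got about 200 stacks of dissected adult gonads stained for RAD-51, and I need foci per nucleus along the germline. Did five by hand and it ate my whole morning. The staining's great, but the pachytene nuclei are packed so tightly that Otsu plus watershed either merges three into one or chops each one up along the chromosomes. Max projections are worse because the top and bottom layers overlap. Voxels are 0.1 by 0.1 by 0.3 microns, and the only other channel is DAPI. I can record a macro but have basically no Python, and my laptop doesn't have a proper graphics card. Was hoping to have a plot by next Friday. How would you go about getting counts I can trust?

I'd use StarDist through TrackMate, which runs in Fiji without Python or a graphics card. It outlines nuclei in each slice, copes with crowding better than watershed, and lets you link the outlines into 3D objects. Enable the CSBDeep, StarDist, TensorFlow, TrackMate-StarDist, IJPB-plugins and 3D ImageJ Suite update sites, and test it today, since TensorFlow can be troublesome, especially on Apple silicon.

Downsample a copy of the DAPI twofold in xy and blur it with a sigma of about 1.5 to 2 pixels, so the chromosomes merge into one blob per nucleus. Swap z and time, run the StarDist detector, and link with the overlap tracker, with no splitting or merging. Export the label image, swap back and rescale without interpolation. Use MorphoLibJ to discard cut-off nuclei and implausible volumes, which catches most fragments and vertical merges. Keep only the layer nearest the coverslip, where the signal is best.

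Find foci in the full-resolution RAD-51 channel with 3D Maxima Finder, after background subtraction and a one-pixel blur. Start with radii of 3 pixels in xy and 2 in z, and choose one threshold using the premeiotic region or a spo-11 control. Convert the peaks to single voxels of value 1, and the sum within each label is your count. Draw a line from the distal tip to the end of pachytene and assign nuclei to seven equal zones by their centroids.

Tune on two of your hand-scored gonads and check against the other three, plus one from each remaining genotype, looking particularly for undercounting in foci-rich nuclei. Then run it overnight, though batching TrackMate needs its Batcher or a short script. Treat gonads as your replicates.

If it isn't working after two days, click the centres of about ten nuclei per zone in DAPI alone, and have a macro count foci within nucleus-sized spheres. Doing that blind on six to ten gonads per genotype would still get you a sound plot by Friday.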